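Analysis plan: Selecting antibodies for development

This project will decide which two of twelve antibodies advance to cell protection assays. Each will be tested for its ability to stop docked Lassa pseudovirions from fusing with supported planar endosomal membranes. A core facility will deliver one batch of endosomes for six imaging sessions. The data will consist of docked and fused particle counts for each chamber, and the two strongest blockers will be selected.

Each fusion count arises when a particle binds a membrane assembled from stored endosomes and then merges with it. Endosomes frozen at −80 °C can assemble into defective membranes that permit binding but no merging, which is exactly how a successful antibody would look. Routine frozen aliquots could therefore make the ranking meaningless.

**Material.** Before isolation, we will instruct the facility to hold and deliver the batch at 4 °C, never frozen. All six sessions will fall within fourteen days, using newly made membranes.

**Acceptance.** We will record membrane smoothness and vehicle efficiency, E = fused/docked, on the fresh batch and at every session. If control fusion collapses despite good docking, we will suspend scoring and review the storage history.

**Ranking.** Antibodies will be ordered by 1 − E(antibody)/E(vehicle), with both values from the same day.

**Aging.** We will budget for about a quarter less fusion by the end, and hence a third more docked particles. This allowance has limited support, so current controls will set the actual counts. A substantially larger loss will prompt a new isolation.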